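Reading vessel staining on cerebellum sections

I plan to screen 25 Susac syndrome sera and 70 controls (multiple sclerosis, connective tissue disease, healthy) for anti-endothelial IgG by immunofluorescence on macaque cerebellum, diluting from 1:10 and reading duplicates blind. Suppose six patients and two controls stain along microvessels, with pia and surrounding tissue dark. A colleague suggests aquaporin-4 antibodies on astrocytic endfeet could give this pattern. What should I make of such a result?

Let's draw a microvessel, with endothelium inside and astrocytic endfeet wrapped tightly around it. Fluorescence microscopy barely separates those layers, so the suggestion is reasonable. But now we add the other places where aquaporin-4 sits: the glia limitans beneath the pia and the astrocytic meshwork of the granular layer. Antibodies to it typically light these up too. To explain our result, they would have to stain vessels while sparing an antigen-rich surface on the same section, in several sera, even at 1:10. With pia and surrounding tissue dark, that is unlikely.

Next we ask whether concentrated serum is simply sticking to vessels. That could account for an occasional weak positive, but we have 24% of patients against about 3% of controls handled identically, including people with other autoimmune diseases. General stickiness explains that gap poorly, and our dilution series will show how strong each reaction is.

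So we can read this as microvascular IgG binding, most likely anti-endothelial, enriched in a subset of Susac patients. We should report the endpoint titres and the dark pia. An aquaporin-4 cell-based assay is only needed for a serum with pial staining or a suggestive clinical history. The result identifies neither an antigen nor a pathogenic role, and a negative test would not exclude Susac syndrome.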